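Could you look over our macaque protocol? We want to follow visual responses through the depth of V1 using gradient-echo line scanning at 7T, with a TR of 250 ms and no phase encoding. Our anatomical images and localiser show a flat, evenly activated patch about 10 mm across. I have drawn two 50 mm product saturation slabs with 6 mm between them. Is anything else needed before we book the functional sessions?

Find out how wide that line really is. Thick slabs saturate gradually at their edges, so your 6 mm opening may admit tissue beyond the patch, all of which enters the depth profile.

Turn phase encoding on, keep the functional timing, and collect a reference without saturation. Then image gaps of +7, +6, +4 and +2 mm. For gap G, centre your slabs at ±(50 + G)/2 mm. If the line remains broad, proceed through zero into overlap, stopping when centre signal becomes inadequate. Some scanners need overlap and others do not.

For each setting, average about ten profiles across the line. Record the full width at half maximum, the centre signal relative to the reference, and the fractions of signal outside both the measured and intended widths. Keep the narrowest setting with adequate temporal SNR, and report its measured width.

Human protocols reach roughly 6–9 mm, which would suit your patch, but verify this in the macaque. Forcing 4 mm sacrifices much of the signal unless you program thin, sharp inner bands with thick outer ones. Recheck width, centring and fat each session.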